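A plant breeder would naturally assume that the least stunted plants harbour the least fungus. In Arabidopsis infected with Verticillium, the reverse can hold, probably because fast-developing families both retain more height and become more colonised. A ranking meant to capture one quality can thus reward another that happens to raise the measurement.

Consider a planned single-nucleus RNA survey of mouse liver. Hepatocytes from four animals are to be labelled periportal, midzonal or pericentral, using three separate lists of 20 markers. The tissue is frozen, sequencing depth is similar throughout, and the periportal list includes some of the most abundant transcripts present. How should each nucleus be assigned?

The candidate lists are unequal in overall expression, which could sway a ranking much as developmental speed appears to. Standard scoring subtracts controls from broad expression bins, and undercorrects the very highest genes. The periportal zone might consequently swallow its neighbours. For liver nuclei this is a prediction, testable by seeing whether that score leads even in independently identified pericentral nuclei.

The breeder must measure development separately, but here the interfering trait is already in the data. Since binning can offset even lists with no common genes, begin with Adjusted Neighborhood Scoring. Pool all hepatocytes and order genes by mean log-normalized expression. Remove markers in the top 50, lengthening any list left short. Pair each marker with the closest-averaging run of 100 genes outside its signature. Subtract that run's mean in each nucleus, average across markers, and assign the zone scoring highest.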